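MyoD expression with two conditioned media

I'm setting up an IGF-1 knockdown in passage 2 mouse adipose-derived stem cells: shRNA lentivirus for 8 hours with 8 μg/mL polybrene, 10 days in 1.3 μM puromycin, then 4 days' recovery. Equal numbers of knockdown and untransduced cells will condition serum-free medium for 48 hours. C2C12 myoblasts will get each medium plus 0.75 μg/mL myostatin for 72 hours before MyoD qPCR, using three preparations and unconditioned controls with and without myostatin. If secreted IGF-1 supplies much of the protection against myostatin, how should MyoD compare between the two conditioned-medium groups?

Your transduction and selection scheme comes from work on immortal lines, which tolerate polybrene and regrow after selection largely unchanged. Early-passage mouse adipose stem cells are less forgiving. Polybrene can slow their growth, and two further weeks of culture can push some towards senescence, altering secretion independently of IGF-1. Your untransduced cells escape both the polybrene and the selection. Using equal cell numbers removes the simplest consequence, and the recovery period makes drug carryover negligible, but neither equalises cell state. To reverse your predicted result, though, stress would have to induce enough other protective factors to replace a major one. That seems unlikely. It could more plausibly change the size of the gap, which matters when you attribute it to IGF-1.

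The selection also relies on your cells being as sensitive to puromycin as common lines. Your 1.3 μM is only about 0.7 μg/mL, which is at the low end, so surviving untransduced cells could dilute the knockdown. They would need to be a substantial share of the culture to hide it, and ten days gives even a low dose time to work. A parallel untransduced dish in puromycin and an IGF-1 ELISA on the conditioned media will tell you whether it did.

You should expect lower MyoD with knockdown medium than with medium from untransduced cells. Myostatin should depress MyoD, normal conditioned medium should restore it towards the no-myostatin level, and knockdown medium should leave it nearer the myostatin-only level. It will probably stay somewhat above that level, because knockdown is incomplete and other secreted factors remain. To assign the difference specifically to IGF-1, take cells with a non-targeting shRNA through the same procedure, or show that adding IGF-1 back at the measured concentration restores MyoD.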